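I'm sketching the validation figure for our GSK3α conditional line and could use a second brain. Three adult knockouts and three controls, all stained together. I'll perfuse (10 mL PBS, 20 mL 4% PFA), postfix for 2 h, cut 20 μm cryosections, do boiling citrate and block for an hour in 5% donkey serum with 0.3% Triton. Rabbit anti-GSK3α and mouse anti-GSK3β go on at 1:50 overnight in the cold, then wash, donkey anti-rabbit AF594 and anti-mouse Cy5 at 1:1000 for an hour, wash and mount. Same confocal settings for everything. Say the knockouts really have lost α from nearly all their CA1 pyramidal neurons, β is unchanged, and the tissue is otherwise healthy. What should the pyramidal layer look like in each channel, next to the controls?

I start with what fills the pyramidal layer: tightly packed neuronal cell bodies, each with a large nucleus. Both kinases are mainly cytoplasmic, so in controls I picture a honeycomb of bright rims around dimmer nuclei, with signal continuing into the apical dendrites.

I wonder first about using a mouse primary on mouse tissue, since the secondary will also recognise endogenous IgG. To obscure β, that background would have to rival an abundant neuronal protein. Healthy brain excludes most IgG and perfusion clears most blood, so I'd expect at most some vascular or meningeal Cy5.

Could the α antibody recognise β at 1:50? Their kinase domains are very similar, but isoform-selective antibodies generally target the divergent ends. Some haze is plausible at that concentration, but I see no particular reason to expect enough cross-reactivity to conceal the loss.

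So I'd sketch the control AF594 channel as a continuous band of labelled cell bodies, and the knockout CA1 as a dark stripe near background. Scattered positive cells should remain, representing interneurons, glia and the few pyramidal neurons that escaped deletion. The neighbouring neuropil should be dimmer but retain some signal from other cells' processes. In Cy5, both genotypes should show the same honeycomb at similar brightness, with normal layer thickness. The merge should show double-labelled pyramidal neurons in controls and an intact, essentially β-only layer in knockouts.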